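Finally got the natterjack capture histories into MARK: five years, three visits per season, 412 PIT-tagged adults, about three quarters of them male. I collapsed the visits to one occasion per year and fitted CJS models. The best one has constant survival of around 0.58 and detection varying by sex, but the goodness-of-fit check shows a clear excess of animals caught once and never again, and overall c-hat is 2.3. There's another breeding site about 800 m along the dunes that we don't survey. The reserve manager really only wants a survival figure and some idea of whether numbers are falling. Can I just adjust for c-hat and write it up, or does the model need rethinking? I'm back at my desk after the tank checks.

The model needs a modest rethink. An excess of animals never seen again suggests transients, which bias survival downwards, and adjusting c-hat only widens the interval around that biased 0.58.

Run the tests by sex in U-CARE or RELEASE. If 3.SR accounts for most of the misfit, fit a time-since-marking model, with one survival for the first year after capture and another thereafter, keeping detection by sex. Report the second as resident survival. Recalculate c-hat from the remaining components and use QAICc if it is still above 1. If 2.CT is also significant, animals may be skipping breeding years, which calls for a robust design with temporary emigration.

Natterjacks can easily move 800 m, so call your figure apparent survival, because permanent departures still count as deaths. A few nights at the other site with a PIT reader next spring would show whether your animals go there.

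For the trend, restore the three visits and estimate annual male abundance with a robust design, as females are probably too sparse and stay too briefly. If males also turn over within seasons, divide each year's male catch by that year's detection estimate as a rough index. Compare either with spawn string counts, if the reserve has them, and tell the manager that five years will only reveal a fairly steep decline.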